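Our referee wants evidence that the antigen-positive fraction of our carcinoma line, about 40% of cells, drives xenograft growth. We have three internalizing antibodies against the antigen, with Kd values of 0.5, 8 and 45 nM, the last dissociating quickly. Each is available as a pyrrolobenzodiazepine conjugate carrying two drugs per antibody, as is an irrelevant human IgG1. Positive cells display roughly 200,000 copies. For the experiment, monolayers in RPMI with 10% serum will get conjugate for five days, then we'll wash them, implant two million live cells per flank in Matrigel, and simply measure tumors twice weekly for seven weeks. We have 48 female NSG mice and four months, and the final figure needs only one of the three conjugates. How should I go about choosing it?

My first inclination is the tightest binder. The usual objection is that high affinity traps a conjugate near vessels and leaves the tumor interior untreated. But here the drug meets a monolayer for five days and is washed away before implantation. No mouse is dosed, so penetration and clearance give me no reason to favor a weaker antibody or to compare all three in animals.

What I need is thorough, selective killing in the dish. At an illustrative 0.5 nM of free conjugate, simple binding gives about 50%, 6% and 1% occupancy. With 200,000 copies and such a potent payload, all three might kill, but the weaker ones would probably need higher concentrations, and the fast dissociator may let go before internalizing. Drug loading is equal, so the 0.5 nM antibody should offer the widest margin over nonspecific uptake.

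Would the implanted populations then differ only in their positive fraction? Both arms get two million live cells, so number is matched, and the irrelevant IgG1 at the same concentration covers nonspecific exposure. Carryover on washed survivors should be small. However, only the targeted culture contains many cells processing conjugate and dying beside their negative neighbors. Depending on the linker, released payload could crosslink those neighbors' DNA, leaving them alive at counting but unable to divide. Smaller tumors would then mimic the result the referee wants. That is only a risk, and weaker affinity wouldn't remove it at equal killing, but it is cheap to test.

The targeted cells also differ in having their antigen occupied by conjugate, so surviving positives could stain as negative and make depletion look better than it is.

I'm fairly confident in choosing the 0.5 nM conjugate, with no mice spent on the choice. I would titrate it in the mixed monolayer to the lowest dose that clears positive cells, judged with a noncompeting antibody after a few days' recovery. At that dose, I would confirm that labeled negative cells treated within the mixture form colonies as well as they do after the control conjugate. Then I'd run one seven-week study against the dose-matched IgG1 conjugate.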